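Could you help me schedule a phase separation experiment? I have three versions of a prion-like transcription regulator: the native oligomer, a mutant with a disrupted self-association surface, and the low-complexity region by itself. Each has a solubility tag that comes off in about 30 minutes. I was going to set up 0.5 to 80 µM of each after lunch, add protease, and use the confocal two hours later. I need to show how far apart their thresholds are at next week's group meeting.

Move your confocal booking to the next morning. Your two weaker constructs could sit fully cleaved and clear for 10 to 12 hours before condensing, so empty fields at two hours wouldn't even show that their thresholds exceed 80 µM.

Beforehand, concentrate those two with their tags attached, and stretch their range to at least 300 µM if they tolerate it. At 5 p.m., add protease and seal the chambers straight away against evaporation. Leave them at a controlled temperature, and test spare digests for cleavage.

At 9 a.m., image all three for a common 16-hour comparison. Repeat at 5 p.m., checking that you are counting round droplets and no fibers or clumps. If any boundary has moved downward, give everything longer. Evidence on how long to wait is narrow, so this second look matters.

On your slide, show each construct's highest clear and lowest droplet-positive concentrations, with the buffer, temperature and incubation time. Label these ranges apparent thresholds, since you won't have demonstrated equilibrium.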